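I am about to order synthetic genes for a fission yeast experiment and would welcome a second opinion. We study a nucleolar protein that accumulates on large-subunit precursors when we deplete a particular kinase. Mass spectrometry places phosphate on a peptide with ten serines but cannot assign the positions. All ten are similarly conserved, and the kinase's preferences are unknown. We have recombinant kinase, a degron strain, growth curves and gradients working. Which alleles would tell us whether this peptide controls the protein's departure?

Order several partial alleles together with the ten-alanine allele, and test them whatever that allele does. Severity need not rise with the number of changes. If some of these serines help hold the protein on the precursor, replacing them all can let it detach without phosphate. Growth, sedimentation and RNA processing could then all mislead you.

1. Number the serines one to ten. Ordinarily I would start with the kinase-consensus sites, but you have no obvious core. Make alanine blocks covering one to five, six to ten, and four to seven, as well as the full replacement.
2. Measure growth and the proportion sedimenting with precursors for every allele. Include wild type and a deletion if viable, and confirm comparable protein levels.
3. Treat the block with the greatest retention as your working core. Refine it with overlapping pairs and a version containing one more neighbouring substitution. Mutate the serines outside it separately to assess their part in binding.
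4. Test glutamates at the core positions. Ordering these for all three blocks now will save time. They should ease the defect, although an unsuccessful mimic does not refute the model.
5. Look for stalled downstream rRNA processing in the retained mutant, and see whether overexpression inhibits wild-type cells. For a marginal phenotype, add a mild mutation in a nearby subunit that assists displacement.
6. Compare the blocks and the full replacement as substrates for your kinase. A full mutant that accepts less phosphate but grows better points towards bypass. Your degron offers a direct test, since a bypassing protein should still depart after depletion. A salt series on isolated particles can reveal a weaker hold.

Nobody can yet tell you how likely masking is, because the evidence is narrow and the mechanism inferred. It is less of a worry if the peptide lies away from the binding face, and redundant sites might show a defect only when all are gone.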